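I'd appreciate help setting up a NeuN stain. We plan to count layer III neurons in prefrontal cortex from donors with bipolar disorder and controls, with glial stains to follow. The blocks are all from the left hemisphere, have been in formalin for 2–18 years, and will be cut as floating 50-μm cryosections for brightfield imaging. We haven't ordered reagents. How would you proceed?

Your counts will depend on a probe finding its site after widely varying amounts of chemical treatment. Wherever sites get hidden, things that are present are scored as missing. Bacteriologists see this when a mutant protein reaches the cell surface and functions but no longer stains, probably because it folds differently.

In your blocks, crosslinking might have that effect. The group stored longer could then show a spurious neuronal deficit.

Whatever the mechanism, NeuN antibodies differ sharply, so buy on performance in old tissue rather than clonality. Start with mouse monoclonal Abcam ab104224, which can tolerate twenty years of fixation. Rabbit monoclonal ab177487 can fail after five. This may not hold in every lab, as reports vary, so pilot both ends of your storage range.

Heat sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes. After quenching, permeabilising and blocking, incubate at 1:5,000 for 18 hours at room temperature, then detect with avidin-biotin and nickel-DAB. Balance the groups for fixation years, since NeuN, Iba1 and Nissl can drop while GFAP can rise.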